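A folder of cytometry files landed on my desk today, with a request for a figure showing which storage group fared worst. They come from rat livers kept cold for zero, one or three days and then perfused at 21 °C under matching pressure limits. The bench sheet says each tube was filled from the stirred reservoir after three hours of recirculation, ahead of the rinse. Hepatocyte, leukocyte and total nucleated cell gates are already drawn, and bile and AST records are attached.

My instinct is to read a larger hepatocyte percentage as more damage. Is there any reason not to? That reading can fail with the first fluid out of a cold-stored liver. The most injured organs yield intact hepatocytes later, so at the outset they can appear better than moderately injured ones.

These tubes, though, came from the stirred reservoir at the end of recirculation. Cells released later have had the full three hours to collect there, and no rinse had replaced the fluid. The timing problem doesn't apply, and I can use the files as they are.

I'll look over the gates, divide hepatocytes by total nucleated cells for each liver, and multiply by 100. The figure will show individual points and group means against storage time, with absolute counts in a second panel. I'll describe the group with the highest share as the most injured, making the routine comparison with AST and bile. Since this measure has had little validation, my caption will stick to group differences and make no claim about whether any one liver was transplantable.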